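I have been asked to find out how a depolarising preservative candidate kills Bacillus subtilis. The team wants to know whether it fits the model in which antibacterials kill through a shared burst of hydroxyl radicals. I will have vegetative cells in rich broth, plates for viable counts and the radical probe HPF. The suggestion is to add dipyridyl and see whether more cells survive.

Suppose survival doesn't improve. I could only count that against radicals if I knew I had suppressed them, and dipyridyl can do the reverse. In an E. coli strain growing in aerated rich broth, it increases killing, HPF signal and DNA breakage by the membrane-active compound SM10. On its own it leaves viable counts intact, so my chelator-only tube would give no warning. Labs get different outcomes, including protection against some other compounds, and I need to find out which applies to Bacillus.

First, I'll split three independent cultures between solvent and preservative, each with 0, 250 and 500 µM dipyridyl. Every condition gets a viable count, an HPF reading and a sample without dye.

Next, I'll read survival and signal together. If killing rises, or the signal doesn't fall, I'll abandon dipyridyl as a radical test for this preservative. If the signal falls and cells are rescued, radicals may contribute. If killing is unchanged, that argues against a need for radicals only when the signal is right back at baseline.

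The comparison that matters most comes next, however those tubes turn out. I'll measure killing and HPF with and without oxygen, leaving the chelator out. That takes anaerobic starters, argon-purged broth in sealed vials and an obligate aerobe that should fail to grow. B. subtilis needs a suitable medium for anaerobic growth, so I'll supply nitrate in both arms and run untreated controls for each.

Weaker killing without oxygen would only hint at reactive oxygen, because I will also have changed the cells' metabolism. Continued killing, with no growth of the aerobe and hardly any signal, would show that reactive oxygen is unnecessary, though it could still contribute in air.

I'll order the vials today and make the oxygen comparison the basis of my answer to the team.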